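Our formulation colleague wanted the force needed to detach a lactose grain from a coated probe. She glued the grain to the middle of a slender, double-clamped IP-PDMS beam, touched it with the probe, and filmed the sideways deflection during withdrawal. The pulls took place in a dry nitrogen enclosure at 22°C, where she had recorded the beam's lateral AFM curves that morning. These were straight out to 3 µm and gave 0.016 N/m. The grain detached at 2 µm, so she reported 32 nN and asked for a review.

Her calculation stands. The concern with these beams arises when stiffness is measured dry and then applied in liquid, as in cell culture. Immersion can by itself cut stiffness to around a sixth, after which warming and two days in medium make little difference. Here, both calibration and detachment happened in the same dry enclosure. The beam was never immersed between them, and dividing by six would spoil a correct answer.

The review can follow the ordinary sequence.

1. Confirm that the AFM pushed at midspan along the axis on which the probe pulled. A beam is stiffer near its supports and across its thicker dimension.
2. Check that the tipless cantilever was calibrated and that its spring constant, k_c, lay within threefold of the beam's, so that both bent measurably.
3. Divide the slope recorded on rigid substrate by the slope on the beam to get S. Recompute k = k_c/[(S − 1)cos²θ], using the holder's tilt for θ.
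4. Compare the working deflection with the calibrated range. Her 2 µm lies within the straight 3 µm stretch, so no extrapolation is involved.
5. Take displacement from the last frame before separation, relative to the resting position. Verify that the probe touched only the grain and that the beam returned afterwards.
6. Multiply stiffness by displacement: 0.016 N/m × 2 µm = 32 nN.

A bending formula that leaves out prestress may predict a much softer beam. That would not overturn her measurement, and no theoretical large-deflection multiplier is needed, because her curves already show the response over the relevant range. Tens of nanonewtons would invite a second look for neuronal traction, but that benchmark says nothing about powder adhesion.

She should report 32 nN for this detachment, stating the atmosphere and temperature.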